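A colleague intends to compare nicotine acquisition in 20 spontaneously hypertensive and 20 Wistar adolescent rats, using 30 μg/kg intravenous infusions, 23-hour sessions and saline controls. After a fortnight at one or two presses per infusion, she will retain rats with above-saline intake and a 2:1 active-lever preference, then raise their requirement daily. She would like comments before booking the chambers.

Change the retention rule. Some such rats take substantial nicotine early but discriminate only during escalation, and counting them narrows the strain gap. Her plan would discard them.

She should preset an intake cutoff, starting from the saline mean's upper 95% confidence limit, and an escalation scoring window. High-intake rats failing only preference should continue. Those reaching 2:1 become late acquirers and contribute demand data. The enlarged count is not automatically truer, because only failures get another chance. I recommend booking the extra chambers and reporting both counts with all rats' intake.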